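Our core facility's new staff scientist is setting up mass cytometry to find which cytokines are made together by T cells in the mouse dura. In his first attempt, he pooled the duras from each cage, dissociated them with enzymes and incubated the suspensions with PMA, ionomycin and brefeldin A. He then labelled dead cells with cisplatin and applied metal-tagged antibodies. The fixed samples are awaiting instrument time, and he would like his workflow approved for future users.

I recommend one change before approval: activate the cells inside the intact duras, and dissociate them last. The poorer survival reported for stimulated dural suspensions arises at the bench, so it applies whichever instrument reads them. Mass cytometry also records only part of each sample, leaving very few events for each cytokine combination. Pooling adds cells, but it cannot correct the preferential death of a subset.

Keep the membranes whole for 4 hours at 37°C under 5% CO₂ in RPMI supplemented with 10% serum, 10 mM HEPES, brefeldin A, PMA at 20 ng/mL and ionomycin at 1 µg/mL. Next, treat them with collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL for 30 minutes at 37°C. Disperse, filter at 70 µm, wash and pool by cage, then continue from the cisplatin step.

The stored samples are still worth acquiring. Only one laboratory has described this advantage, without measuring its size, so he should check viability, live T cell recovery and cytokine signal with both workflows on matched tissue.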